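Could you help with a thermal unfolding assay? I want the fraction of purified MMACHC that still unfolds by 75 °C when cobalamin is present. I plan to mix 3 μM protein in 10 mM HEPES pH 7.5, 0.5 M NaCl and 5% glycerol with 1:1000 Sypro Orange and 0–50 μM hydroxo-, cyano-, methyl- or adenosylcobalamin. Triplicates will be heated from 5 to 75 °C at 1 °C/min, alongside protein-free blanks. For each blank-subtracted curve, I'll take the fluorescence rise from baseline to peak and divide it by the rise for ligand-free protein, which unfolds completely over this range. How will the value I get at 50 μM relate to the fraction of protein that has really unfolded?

Suppose the ratio suggested that much of the MMACHC stayed folded, although all of it had melted and the blanks were flat. The faulty step would be assuming equal fluorescence per unfolded molecule. Cobalamins absorb across Sypro Orange's excitation band and part of its emission band. This multiplies the signal by a factor below one, which blank subtraction cannot correct.

At 50 μM, absorbance is roughly 0.3–0.4 per centimetre near the visible maximum. Over a few millimetres, that plausibly removes tens of percent of the signal, and cobalamin remaining near the dye could quench more.

Nearly constant attenuation would barely move the melting midpoint, but it enters an amplitude ratio directly. Real protection would require binding to push melting to about 75 °C or beyond, which is unlikely for this rather thermolabile protein.

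The value at 50 μM will therefore underestimate the fraction unfolded, which is probably near one for all four cobalamins. A completed transition at a higher temperature indicates stabilisation, however small its amplitude. Midpoint shifts should be reported instead, with completeness checked by far-UV circular dichroism in a compatible buffer. Adding cobalamin to already unfolded protein plus dye would estimate the optical loss.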